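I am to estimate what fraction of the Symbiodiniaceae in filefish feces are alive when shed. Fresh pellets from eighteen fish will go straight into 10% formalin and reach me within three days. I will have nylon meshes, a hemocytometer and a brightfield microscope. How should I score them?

A lethal treatment precedes my measurement, but detectable features can outlast the specimen. In splicing experiments, a detergent expected to strip indirectly attached proteins from RNA leaves one complex in place, because it is locked around the strand.

Here the treatment is formalin and the feature is dye exclusion. If I write that off and judge by shape, intact corpses will probably inflate my estimate.

Symbiodiniaceae reportedly do retain the distinction after 10% formalin, though the support is slim and the reason unknown. I'll mix two parts 0.4% trypan blue with three parts filtered suspension and wait five minutes. Golden-brown will mean alive at fixation, and blue already dead. First I'll check that healthy and heat-killed cells, fixed and held for three days, separate that way.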